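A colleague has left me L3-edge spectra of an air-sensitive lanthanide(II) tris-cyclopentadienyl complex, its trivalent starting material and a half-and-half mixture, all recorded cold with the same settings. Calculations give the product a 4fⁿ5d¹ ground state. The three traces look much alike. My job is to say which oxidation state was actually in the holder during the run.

The 5d electron is what matters here. It barely perturbs the 2p core, so similar peak positions are expected even without oxidation. I need second derivatives of the normalized spectra, with identical grids and light smoothing. The starting material should show an extra minimum 2–3 eV below its main peak, which reduction removes. If the mixture shows it weakened and the product lacks it at comparable noise, I can say predominantly divalent. A residual dip means trivalent contamination. This is qualitative, so I won't quote a purity.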